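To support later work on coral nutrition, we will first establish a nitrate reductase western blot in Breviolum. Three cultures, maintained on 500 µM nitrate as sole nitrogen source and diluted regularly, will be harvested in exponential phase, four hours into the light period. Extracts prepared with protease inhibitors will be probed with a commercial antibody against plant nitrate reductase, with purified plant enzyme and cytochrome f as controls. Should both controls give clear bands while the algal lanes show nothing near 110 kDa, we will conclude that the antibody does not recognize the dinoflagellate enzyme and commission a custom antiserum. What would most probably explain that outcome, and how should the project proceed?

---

What would the controls prove? The plant enzyme shows that the antibody and transfer work. Cytochrome f shows that algal protein reached the membrane. Neither shows that the extract held enough nitrate reductase to detect.

Could the antibody simply miss it? Certainly. Dinoflagellates are distant from plants. But the enzyme has conserved domains, so a polyclonal antibody has a reasonable chance. Could extraction destroy it? The enzyme is easily clipped, though inhibitors reduce that risk. Darkness and added ammonium are excluded by the design.

What else is the nitrate doing? It is meant to induce the enzyme, but a steady 500 µM supply also keeps the cells nitrogen replete. Assimilated nitrogen commonly feeds back on the pathway, and nitrate reductase can turn over quickly. Regular dilution prevents the shortage that would relieve this feedback. The protein could be abundant during nitrogen depletion or just after resupply, yet scarce in acclimated cells. Doesn't growth on nitrate guarantee a band? No. It implies some activity, but slowly growing cells may need little enzyme. All three cultures would share that problem.

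I therefore lean toward too little enzyme under this regime for a plant antibody to detect. That is a close call against poor recognition, but I am sure the blank alone cannot separate them. A custom antiserum could give the same empty lanes.

I would postpone the order and run one induction series. Move cells into nitrogen-free medium for a few days, restore nitrate in the light, and sample before resupply and over the following day. Run these beside the maintained cultures and an ammonium-grown negative. I would also assay nitrate reductase activity in the same samples. A regulated band near 110 kDa would support keeping the commercial antibody. Strong activity with no matching band would justify commissioning the antiserum.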